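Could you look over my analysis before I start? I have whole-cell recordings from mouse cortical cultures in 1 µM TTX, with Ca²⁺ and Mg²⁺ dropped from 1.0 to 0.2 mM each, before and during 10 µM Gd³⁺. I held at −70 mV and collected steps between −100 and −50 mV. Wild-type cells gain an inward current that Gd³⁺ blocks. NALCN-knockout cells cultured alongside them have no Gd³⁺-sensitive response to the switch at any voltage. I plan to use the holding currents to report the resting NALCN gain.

Your holding currents will do the job. They would mislead you if lowering divalents also brought on a Gd³⁺-sensitive outward current, which may happen in some neocortical cultures and hides NALCN near rest. In that case I would have you scale from −100 mV instead. But such a current should stand exposed once NALCN is deleted, especially at −60 to −50 mV, and your knockouts show nothing across that range.

Here is how I would proceed.

1. Average a settled stretch of current at −70 mV in each solution, with leak subtraction off. Apply your normal criteria for seal and access stability.
2. Within each neuron, compute the low-minus-normal shift, then subtract the corresponding shift in Gd³⁺.
3. Process the knockouts identically, and plot individual cells for both genotypes, keeping track of which culture each came from.
4. Give the wild-type mean, with its uncertainty, as the NALCN current gained at −70 mV.

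You need no extrapolation. The knockouts also justify naming the channel, which Gd³⁺ block alone could not do.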